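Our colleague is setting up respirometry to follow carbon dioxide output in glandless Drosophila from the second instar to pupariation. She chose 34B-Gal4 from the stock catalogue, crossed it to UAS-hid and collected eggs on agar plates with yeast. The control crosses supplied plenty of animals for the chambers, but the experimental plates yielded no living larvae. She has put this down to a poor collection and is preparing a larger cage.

A larger cage will probably fail too. With hid, the nominal gland drivers 34B, AB1, C147 and T155 leave no survivors, most likely through expression in essential organs. She should substitute GawB-derived hsp70-Gal4, left unshocked. Its constant activity in larval salivary glands lets hid destroy them in animals that can still pupariate. Cultures and respirometer chambers should run at 25°C and always stay below 30°C to avoid body-wide induction. The larvae need fresh yeast paste, kept moist despite the airflow. Before recording, she should confirm ablation using nuclear GFP and reporter-only controls.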